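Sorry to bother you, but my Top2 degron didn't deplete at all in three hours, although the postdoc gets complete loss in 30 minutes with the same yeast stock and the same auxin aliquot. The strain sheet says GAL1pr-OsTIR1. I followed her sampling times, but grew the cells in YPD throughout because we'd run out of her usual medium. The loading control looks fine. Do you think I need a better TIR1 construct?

No, your construct is almost certainly fine, and the problem is the YPD. Glucose strongly represses the GAL1 promoter, so your cells made essentially no TIR1, and auxin can't trigger degradation without it. The postdoc's usual medium very likely contains raffinose or galactose.

Ask for her exact recipe and induction time. A typical approach is to grow the cells overnight in YP with 2% raffinose, dilute and grow to early log phase, then add 2% galactose for one to two hours before adding auxin at her usual dose. Adding galactose to YPD won't work, because the glucose still represses the promoter. If raffinose is what ran out, you can grow the cells overnight in YP with 2% galactose, provided the strain grows on it, although prolonged TIR1 expression may lower Top2 somewhat before auxin. Allow for slower growth in either medium.

Take samples before galactose, just before auxin, and 30 and 60 minutes afterwards, with a solvent-only control. If Top2 persists, blot for TIR1 if it's tagged, and run your culture alongside hers to check the induction. Use filter-sterilised galactose, as autoclaving can degrade it.

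You would only need a different construct, such as ADH1-driven OsTIR1, if your experiment has to be done in glucose.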